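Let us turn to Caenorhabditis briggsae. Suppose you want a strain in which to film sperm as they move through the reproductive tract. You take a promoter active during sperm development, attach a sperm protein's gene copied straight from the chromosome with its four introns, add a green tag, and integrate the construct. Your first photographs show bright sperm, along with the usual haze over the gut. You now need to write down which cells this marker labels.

Did you write "sperm only"? Then you consulted the promoter and forgot the rest of the DNA. Introns can hold enhancers. In C. elegans, a germline construct with native introns can also be expressed in the intestine, perhaps because GATA factors bind there. That mechanism is untested, and we cannot say how often it applies in your species.

So list the native pieces and search both intron strands for tissue-factor sites. Multiply twice the intron length by the chance of a match at one position, and you have the number expected by luck. Treat hits as hints.

Now for the step that counts: measure that haze. Photograph entire animals with a long exposure, alongside untagged C. briggsae of equal age at identical settings. Subtract the controls' average gut intensity. Is the remainder larger than their scatter, specific to the tag's channel, and present in independent insertions? Then your marker probably labels intestine too. Look for transgene RNA there, and try synthetic introns at the same locus. Only the endogenous product can tell you whether the native gene does likewise.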